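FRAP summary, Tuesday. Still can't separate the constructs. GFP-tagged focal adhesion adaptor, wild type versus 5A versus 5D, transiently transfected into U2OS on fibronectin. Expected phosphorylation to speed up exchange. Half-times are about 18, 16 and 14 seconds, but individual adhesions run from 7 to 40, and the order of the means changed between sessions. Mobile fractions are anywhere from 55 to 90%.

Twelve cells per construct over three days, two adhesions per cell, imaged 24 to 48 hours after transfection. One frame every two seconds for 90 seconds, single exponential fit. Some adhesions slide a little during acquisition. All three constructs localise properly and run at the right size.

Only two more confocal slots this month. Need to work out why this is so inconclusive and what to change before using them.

Most likely, variation between adhesions is swamping any effect of the mutations. I'm chasing 2 to 4 seconds within a range of 7 to 40, with only four cells per construct per day. Since the order flips, I can't rank them yet.

The first suspect is adhesion state, because growing, stable and sliding adhesions exchange differently, and movement out of a fixed region distorts recovery. Next is expression, as excess adaptor changes the free pool and competition for binding sites. Then there's the fit. Ninety seconds is barely two half-times for the slowest adhesions, so the plateau is poorly constrained, affecting both half-time and mobile fraction.

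Before using a slot, I'll reanalyse the existing movies blind. I'll track the adhesions, correct for background and acquisition bleaching, and drop any that slide or change size. Then I'll plot half-time against cell brightness, adhesion size and session, and check the residuals for a fast diffusive component. If dropping sliders tightens things, it's selection. A trend with brightness points to expression, and whole sessions shifting suggests temperature or plating time.

For both slots, I'll image at 24 hours after transfection, about three hours after replating on 10 µg/ml fibronectin, with the stage settled at 37 °C. I'll take only dim cells and stationary peripheral adhesions, keeping the bleach identical. Ten prebleach frames, then one per second for 30 seconds and one every three seconds out to 180, should cover the curve. Bleaching two adhesions per movie and interleaving constructs, I'll aim for 15 cells per construct per slot, averaging by cell and comparing within sessions. If time is tight, 5A versus 5D comes first.

If they still overlap, I'll report the difference with its confidence interval. Aspartate may not mimic phosphate, and endogenous adaptor may mask an effect, so the fallback is low, stable expression in knockout cells, measuring adhesion lifetimes too.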